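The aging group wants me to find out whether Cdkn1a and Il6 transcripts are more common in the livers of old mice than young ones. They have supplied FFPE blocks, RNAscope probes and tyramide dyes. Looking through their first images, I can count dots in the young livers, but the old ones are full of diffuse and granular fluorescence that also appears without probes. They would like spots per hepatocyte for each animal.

I need to lower that background without sacrificing scarce transcripts, so the main decision is when to photobleach. I will do it with the probes hybridized and AMP1–3 complete, just ahead of HRP. Those assembled structures tolerate alkaline peroxide fairly well. Given earlier, the same treatment depresses staining, perhaps through RNA hydrolysis, and could hide a real increase with age. Given after development, it might ruin my dyes.

After routine pretreatment, hybridization and amplification, I will rinse with PBS and set the slides flat in a clear tray. They get 30 minutes over a white lightbox in freshly made 4.5% hydrogen peroxide plus 24 mM sodium hydroxide in PBS. Thorough washes in sterile deionized water and wash buffer follow, then HRP, dye and blocker for each channel. Both ages will be handled identically.

The modest evidence comes from human kidney tumors, so mouse liver needs its own check. I will image adjacent treated and untreated sections with fixed settings, confirming that background fades, mouse Ppib counts persist and dapB stays empty. Any loss means trying a shorter exposure at the same stage.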